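Dear colleague,

Infrared beams across a cage offer a way to score mouse sleep without electrodes: forty seconds with no crossing counts as sleeping. The rule suits lean mice, but can make obese ones appear to sleep no longer, although they do. Body width may be why. A calibration's success belongs to the subjects it was tested on.

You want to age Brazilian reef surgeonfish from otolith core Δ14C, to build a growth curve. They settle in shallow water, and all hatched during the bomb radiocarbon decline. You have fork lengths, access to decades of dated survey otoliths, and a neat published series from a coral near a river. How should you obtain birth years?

Reaching for the published curve would also extend one subject's calibration to another, hiding any difference between them. Your fish would be scored as coral, just as obese mice are scored as lean. Should the coral run high, births would be dated late and growth would look too fast.

Whether it does in Brazil needs checking. In the Caribbean, even a neatly fitting coral near a river can lie above local fish, removing about two years from their ages, so the map won't settle the sign. Sample about 0.2 mm from the edges of 25 to 30 survey otoliths, across sites and decades. Fit Δ14C against mid-formation date, measure the coral's departure from that line, and read your birth years from the otolith fit.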